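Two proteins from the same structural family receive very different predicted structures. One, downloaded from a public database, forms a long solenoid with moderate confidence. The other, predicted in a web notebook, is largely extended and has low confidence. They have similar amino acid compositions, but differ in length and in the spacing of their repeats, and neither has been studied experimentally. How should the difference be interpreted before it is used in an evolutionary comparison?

Treat the difference as a possible prediction artefact until both proteins have been run the same way. An extended, low-confidence chain usually means the predictor found no fold, which need not imply disorder.

1. Check alignment depth and methods first. A shallow notebook alignment is the likeliest cause. The AlphaFold database uses Jackhmmer, whereas ColabFold's default MMseqs2 search can leave low-complexity repeats almost unaligned, so they come out as coil. Compare per-residue depth, then rerun both with Jackhmmer, repeats unmasked, and the same version, databases and template settings, using five seeds and about 12 recycles.
2. Test length and repeat spacing by predicting fragments with equal repeat counts, plus several homologues of each.
3. Question the solenoid too, since AlphaFold2 can build spurious ones from repeats, and extra hits may share only composition. Inspect pLDDT, predicted aligned error and buried charges, and try a second predictor.

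A confident difference that persists across searches and homologues is a reasonable hypothesis to test by circular dichroism or SAXS. Otherwise, base the comparison on sequence and repeat organisation.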